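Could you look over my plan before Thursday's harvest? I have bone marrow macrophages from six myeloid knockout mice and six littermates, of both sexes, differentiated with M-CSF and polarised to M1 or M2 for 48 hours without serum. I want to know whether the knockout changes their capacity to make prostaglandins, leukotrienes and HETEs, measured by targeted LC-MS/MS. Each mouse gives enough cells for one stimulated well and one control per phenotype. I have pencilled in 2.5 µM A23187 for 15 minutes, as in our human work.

Change the stimulus to sterile-filtered Staphylococcus aureus-conditioned medium. Ionophore can be a weak trigger in polarised mouse marrow macrophages, so minor products could go undetected in both genotypes. Conditioned medium tends to give substantially more COX and 5-, 12- and 15-LOX products.

1. Obtain one ready-made batch for all twelve mice.
2. Replace the medium in your six-well plates with 1.5 mL PBS containing 1 mM calcium chloride per well.
3. Add 15 µL conditioned medium (1% v/v), or uninoculated broth for controls, and incubate for 3 hours at 37 °C. Include a cell-free stimulus blank.
4. Transfer each supernatant into 3 mL ice-cold methanol with deuterated standards. Hold at −20 °C for over 2 hours, then centrifuge, acidify and extract on C18.

Compare genotypes within each sex, since female cells can yield severalfold more.

The evidence is limited and laboratories disagree, so confirm induction yourself by dividing protein-normalised stimulated amounts by control amounts for each product class. Check viability too, and titrate dose and duration if induction is poor or cells are lost.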